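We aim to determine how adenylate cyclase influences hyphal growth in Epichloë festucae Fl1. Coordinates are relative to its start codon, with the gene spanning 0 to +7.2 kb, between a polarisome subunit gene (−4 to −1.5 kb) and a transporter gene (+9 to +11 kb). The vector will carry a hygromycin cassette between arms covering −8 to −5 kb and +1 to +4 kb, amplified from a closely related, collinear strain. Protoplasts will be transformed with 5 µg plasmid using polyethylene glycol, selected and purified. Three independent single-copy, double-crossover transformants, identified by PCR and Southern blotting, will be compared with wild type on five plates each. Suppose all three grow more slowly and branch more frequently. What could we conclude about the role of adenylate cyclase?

We could not attribute the slow growth or extra branching to adenylate cyclase, because this vector also deletes the neighbouring polarisome gene.

A double crossover replaces everything between the two arms. Their inner ends lie at −5 kb and +1 kb, so the cassette will replace 6 kb containing the whole polarisome subunit gene (−4 to −1.5 kb), the cyclase promoter and the first kilobase of the cyclase gene. The transporter gene will remain intact. Every correctly targeted transformant will therefore be a double mutant.

The polarisome organises growth at the hyphal tip, and losing a subunit could by itself slow extension and increase branching. Agreement among three independent transformants does not help, since all carry the same deletion. PCR and Southern blotting will only confirm that this deletion occurred as designed. The result would show that the deleted region is needed for normal growth, with either gene or both responsible.

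We should redesign the vector before transforming. Arms at about 0 to +2.5 kb and +6.5 to +8.5 kb, adjusted to ensure removal of the catalytic domain, would leave the polarisome gene and its upstream and downstream sequences intact. We should then complement the mutants with the cyclase gene alone. If the new mutants show the defects and complementation reverses them, we can conclude that adenylate cyclase promotes hyphal extension and restrains branching. Rescue by added cyclic AMP would provide further support.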